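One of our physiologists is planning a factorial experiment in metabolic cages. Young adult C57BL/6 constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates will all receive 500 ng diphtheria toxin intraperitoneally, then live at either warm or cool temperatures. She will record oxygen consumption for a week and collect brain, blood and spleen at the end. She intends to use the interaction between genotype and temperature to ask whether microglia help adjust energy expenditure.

The factorial design can show that depletion changes the response to cooling, but it cannot identify the cells responsible. In these mice, 500 ng reduces microglia by day 3 and also depletes lung interstitial macrophages and some lung monocytes. None of her planned tissues would reveal the lung losses. She should treat them as part of the intervention and revise the protocol as follows.

First, add 50 ng groups of both genotypes at both temperatures. This dose strips out interstitial macrophages within a day and leaves microglia in place. It is the comparison to try first, with the understanding that it has not been shown to be a sufficient control.

Second, set aside mice from each group for lung collection at 24 hours. Count interstitial macrophages as CD11b-positive, CD64-positive cells, with separate gates for CD64-negative monocytes and CD11c-high alveolar macrophages. Her final necropsy cannot substitute, because lung numbers are back by day 7 after 50 ng.

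Third, count Cx3cr1-expressing cells in organs that bear on heat production, such as brown fat, whether or not they currently express Cre. The reach of 500 ng in other peripheral organs is unsettled, and any further loss needs a control of its own.

Fourth, examine brains on days 3 and 7, confirming that microglia remain at the low dose and are reduced at the high dose.

Finally, estimate the interaction separately at each dose. If it appears at 50 ng, it does not depend on losing microglia. That would not locate it in the lung, as liver Kupffer cells and serum Ccl2 go up as well. If it appears only at 500 ng, missing monocytes or more profound or prolonged lung depletion could still account for it.

I would approve the expanded design, with any high-dose result described as an effect of combined depletion.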